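When several things produce the same signal, naming it after one of them makes that one look too plentiful.

Take polymer grafted onto dissolved cellulose. You precipitate the product, wash it and measure the polymer's infrared band. But loose crosslinked particles get caught in the precipitate and absorb there too, so you report far more grafting than you achieved.

Or take plants engineered to add fucose to a sugar chain. Success stops a lectin, a sugar-binding protein, from sticking. Unfortunately, chains missing their terminal sugar don't hold it either, so lost binding flatters the conversion. Neither assay distinguishes the product from its companions.

Now consider a choice.

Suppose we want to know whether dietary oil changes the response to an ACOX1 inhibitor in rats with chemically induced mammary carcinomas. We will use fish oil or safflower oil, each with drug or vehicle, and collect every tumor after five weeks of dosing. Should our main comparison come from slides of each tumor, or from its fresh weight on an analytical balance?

The balance, however precise, also lumps the target with its companions. Living cancer is our grafted polymer or finished chain, while fluid and dead tissue are our particles and incomplete chains. If those build up mainly in one arm, we overestimate its cancer and could lose the very interaction we're seeking.

For rats, that remains a suspicion. But in mouse xenografts on fish oil, blocking ACOX1 can deplete cancer cells without detectable shrinkage, with fluid, necrosis and perhaps stroma apparently making up the difference. So choose slides, and demote weight and size. Measure the non-necrotic, pan-keratin-positive cancer fraction across whole sections, and multiply by drained weight. Compare drug with vehicle within each diet, then test the interaction on log burden.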